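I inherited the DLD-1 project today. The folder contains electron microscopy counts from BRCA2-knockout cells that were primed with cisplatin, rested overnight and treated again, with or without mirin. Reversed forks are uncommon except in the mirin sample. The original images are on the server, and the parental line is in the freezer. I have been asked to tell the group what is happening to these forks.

My first instinct is degradation, but these counts only let me say that reversal is mirin-sensitive. Priming may have increased PRIMPOL repriming. MRE11 works on that route as well, so mirin could be creating reversal opportunities besides protecting regressed arms. That is unproven, and it might merely stop gaps from widening.

I can rescore the images now for internal daughter-arm gaps, ignoring junctions. Fewer with mirin would mean it does more than protect.

Above all, I need a separate readout of degradation. I'll match the treatments, label for 20 minutes with IdU and 60 with CldU plus cisplatin, and measure IdU in two-color fibers. Unprimed knockouts should lose about a third of their tract length unless mirin is present.

I also need reversal counts from primed and unprimed parental cells, challenged without inhibitor. Their adaptation will be weaker, so I'll need replicates.

A drop there, with extra gaps and intact knockout tracts, would favor poor formation, though I could miss short resection. Mirin-sensitive shortening in primed knockouts would support my first instinct.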